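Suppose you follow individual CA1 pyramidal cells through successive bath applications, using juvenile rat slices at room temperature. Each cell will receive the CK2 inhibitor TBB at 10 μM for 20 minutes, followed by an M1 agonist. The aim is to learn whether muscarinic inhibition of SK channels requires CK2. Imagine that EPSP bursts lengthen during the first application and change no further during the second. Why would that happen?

**What is TBB doing?**

It slows decay by itself, by roughly 20–40%. Slowing occurs even with SK channels blocked, and the agonist can lose its EPSP effect while still halving somatic SK current. TBB might leave little room for more slowing, or it might interrupt signaling in spines.

**Would pre-incubation solve this?**

No, because normalizing to a treated baseline merely hides the change. Findings vary among laboratories, so compare your own raw, pre-agonist decay with time-matched vehicle recordings at similar voltage and EPSP amplitude. Slower decay or an imprecise comparison makes the missing response inconclusive.

**Which experiment should come next?**

Incubate slices in inhibitor or vehicle for at least an hour. Using gramicidin perforated patch in 1 μM TTX and 10 μM XE-991, record tails at −50 mV after 100 ms steps to +10 mV. Collect baseline, agonist and 100 nM apamin measurements, subtract the last from the others, and divide agonist by baseline. Judge CK2 dependence, for the soma only, by whether inhibition moves that ratio toward 1.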